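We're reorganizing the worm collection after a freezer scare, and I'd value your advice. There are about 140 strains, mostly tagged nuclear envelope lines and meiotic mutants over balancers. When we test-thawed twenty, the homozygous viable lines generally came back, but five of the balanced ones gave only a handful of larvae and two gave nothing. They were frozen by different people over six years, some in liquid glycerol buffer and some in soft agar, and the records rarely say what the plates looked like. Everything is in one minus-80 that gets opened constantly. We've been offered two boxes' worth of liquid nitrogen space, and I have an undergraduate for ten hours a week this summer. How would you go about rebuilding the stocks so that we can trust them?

I'd refreeze the collection under one protocol, starting with balanced and irreplaceable strains, and trust each batch only after a test thaw. Poor starting plates and temperature cycling are the likely culprits, and balanced strains have less margin because only some survivors are useful.

- Rescue the seven problem strains first. Look for live plates, thaw whole remaining vials, or request replacements from the CGC or original lab.
- Verify before freezing. Pick heterozygotes individually, check segregation, and confirm alleles by PCR or sequencing and tags by fluorescence.
- Use two or three clean, just-starved 6 cm plates rich in L1s and L2s, doubling that for balanced lines. Freeze five vials in 15% final glycerol, cooling slowly in a foam box at minus 80.
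- Thaw one vial after a week or two. I'd require about 50 survivors and correct segregation in their progeny.
- Split the storage. Two boxes hold 160 to 200 vials, enough for one per strain plus duplicates of the most precious. Keep another copy in a quieter minus-80.

Your undergraduate can manage roughly 12 to 15 strains weekly if you check the balancer picks. Record plate condition, date, location and thaw result, and keep old vials until replacements pass. From then on, whoever takes the second-to-last vial refreezes the strain.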